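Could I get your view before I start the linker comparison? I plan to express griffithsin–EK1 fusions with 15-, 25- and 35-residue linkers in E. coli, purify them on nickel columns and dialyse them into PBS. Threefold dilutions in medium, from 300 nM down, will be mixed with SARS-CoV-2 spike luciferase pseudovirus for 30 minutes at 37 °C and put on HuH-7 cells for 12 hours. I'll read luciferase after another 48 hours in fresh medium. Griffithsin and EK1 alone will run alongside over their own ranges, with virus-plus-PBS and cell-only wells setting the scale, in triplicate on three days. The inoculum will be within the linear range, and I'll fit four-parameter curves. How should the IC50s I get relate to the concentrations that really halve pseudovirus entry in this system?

Luciferase reports both entry and the health of the cells expressing it, so toxicity could imitate inhibition. To shift an IC50 appreciably, however, the proteins would have to remove a substantial fraction of the signal near the curve's midpoint. Griffithsin and EK1 are generally well tolerated at these concentrations, the fusions carry no membrane-disrupting lipid, and exposure ends 48 hours before reading. A parallel viability plate would confirm this cheaply, but a large effect is unlikely.

Purification contributes imidazole, traces of nickel and bacterial endotoxin. Dialysis and dilution should leave the first two far below active levels. Endotoxin survives dialysis, but HuH-7 cells respond weakly to it, and it is diluted along with the protein. The PBS is represented in the virus control, and the medium change keeps all these materials largely out of the luciferase reaction.

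Plastic and medium could also take up protein, the former by adsorption and the latter because griffithsin binds glycans. Roughly half would have to disappear to double an IC50. Any serum present blocks plastic and carries mostly complex glycans, whereas griffithsin prefers high-mannose ones, so losses should be modest and similar across linkers. The 30 minutes at 37 °C costs the virus some infectivity, but the control loses it too. EK1 acts on spike during fusion, and it remains available throughout the 12 hours on cells.

The fitted IC50s should therefore be good estimates of the concentrations that halve pseudovirus entry under these conditions, with no substantial systematic bias expected, and they can be used to compare the linkers. Concentrations should be stated as final values after mixing, consistently per monomer, and each curve needs to span 50% inhibition with reasonably defined plateaus.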